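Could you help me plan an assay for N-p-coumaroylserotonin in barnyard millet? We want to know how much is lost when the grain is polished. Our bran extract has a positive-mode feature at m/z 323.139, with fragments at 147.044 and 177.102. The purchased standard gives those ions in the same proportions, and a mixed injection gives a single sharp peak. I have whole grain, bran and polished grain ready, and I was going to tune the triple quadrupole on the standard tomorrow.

Go ahead and tune on the standard. I would advise otherwise if the grain's own spectrum showed a different acyl ion. In beer made from Fusarium-infected malt, for example, this precursor can yield cinnamoyl at 131.050, which puts the extra oxygen on the amine and lets the compound escape a coumaroylserotonin assay. Your bran compound gives 147.044, the remaining 176.095 fits serotonin, and the mixed injection shows matching retention. The standard represents your analyte.

Infuse it and optimize 323.1 → 147.04 as the quantifier, then try 323.1 → 177.10 as the qualifier. Set the retention window and expected ion ratio from injections on your final gradient.

Next, prepare a calibration series wide enough to cover both bran and polished grain. Check spike recovery and ion suppression in each fraction, as you would for any food assay, and use matrix-matched calibration or standard addition if needed. Run replicate extracts with blanks, and report N-p-coumaroylserotonin per gram of dry material. Use the weights of the milling fractions to calculate how much polishing removes.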